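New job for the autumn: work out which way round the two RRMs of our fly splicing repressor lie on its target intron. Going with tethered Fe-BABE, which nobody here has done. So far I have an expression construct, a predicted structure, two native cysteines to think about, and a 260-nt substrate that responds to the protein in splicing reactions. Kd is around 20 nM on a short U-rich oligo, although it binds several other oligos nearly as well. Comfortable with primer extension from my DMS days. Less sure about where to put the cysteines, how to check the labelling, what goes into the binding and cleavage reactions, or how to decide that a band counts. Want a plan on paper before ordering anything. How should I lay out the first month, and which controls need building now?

Build the cysteine-free protein first, since everything depends on it remaining active. Try serine for exposed native cysteines and alanine for buried ones. Then choose three exposed, nonconserved positions per RRM, roughly 10 to 15 Å from the predicted RNA path, covering both ends and avoiding the binding face.

- In week one, make the mutants, including one distant control site and a binding-face mutant per RRM, and test primers.
- In week two, purify and check binding and repression.
- In week three, remove reductant, label with tenfold excess Fe-BABE at pH 8 for an hour at 37 °C, and desalt. Check by intact mass, aiming above 70%, and retest activity.
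- In week four, bind 100 nM RNA with 0.1 to 1.2 µM protein in HEPES, 100 mM KCl and 2.5 mM magnesium chloride without added glycerol. Cleave with fresh 5 mM ascorbate and 0.025% peroxide for ten minutes on ice, then quench with thiourea.

Bind with and without 9% splicing-competent nuclear extract, plus 1 mM ATP and 20 mM creatine phosphate. Extract can improve signal over background, probably because its proteins cover weak sites, though expect to need about 1 µM conjugate despite your Kd. The benefit for your protein is uncertain, so keep whichever gives the best reproducible signal over its matching mock.

Include mock-labelled cysteine-free protein, unlabelled protein, no peroxide, and competition with excess unlabelled protein. Count clusters at least twofold above mock in three independent experiments.

Your main risk is binding in several registers, which could blur orientation. Build a U-tract mutant now, titrate in tRNA, and use the lowest protein concentration that works. If both RRMs still cut everywhere, move to a shorter fragment containing one site.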